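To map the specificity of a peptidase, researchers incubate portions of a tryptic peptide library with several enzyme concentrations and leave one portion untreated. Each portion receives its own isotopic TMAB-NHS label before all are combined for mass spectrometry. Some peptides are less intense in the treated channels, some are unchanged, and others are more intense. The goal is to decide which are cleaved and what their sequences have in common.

**Question 1: Which peptides can be trusted for quantification?**

By default, trust only those lacking cysteine, tyrosine and histidine. Contaminants in TMAB-NHS can add iodine to Tyr and His or a cyano group to Cys, and the extent can vary among labels. The true treated-to-control ratio is then multiplied by (1 − f_enzyme) / (1 − f_control), where each f is that channel's chemical loss. This can create false substrates, false products and false non-substrates. Neither overall normalization nor hydroxylamine undoes it.

**Question 2: Is deleting the modified identifications enough, and what is the full procedure?**

It is not enough, because the error lies in the unmodified peak left behind, even when no side product is seen. Work in this order:

1. Set the search for TMAB at Lys and N-termini, and allow nontryptic C-termini so that products are found. Allow oxidized Met, cyanylated Cys (+24.995 Da), and Tyr or His with one iodine (+125.897 Da) or two (+251.793 Da).
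2. Check label counts against free amines and charges against sequence, and require b or y assignments for most strong fragments.
3. Set aside all sequences containing Cys, Tyr or His, in every form.
4. Score the remainder as 1 − treated intensity / untreated intensity. Given a consistent concentration trend, call top-dose losses of 60% or more good and 20–60% weak. Treat increasing peptides separately as candidate products.
5. Shuffle labels between replicates to see whether changes stay with the enzyme or move with the reagent.

**Question 3: What does this cost, and when can it be eased?**

Roughly half of a tryptic library may go, leaving the three residues untested rather than disfavored. Studying them calls for label-free measurements, synthetic substrates or different labeling chemistry. Alkylating beforehand should protect Cys alone.

How widely batches are affected is uncertain, so apply every label to identical enzyme-free portions and compare the ratio spread of the excluded and kept groups. Restore peptides only if the channels agree and side products are negligible.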